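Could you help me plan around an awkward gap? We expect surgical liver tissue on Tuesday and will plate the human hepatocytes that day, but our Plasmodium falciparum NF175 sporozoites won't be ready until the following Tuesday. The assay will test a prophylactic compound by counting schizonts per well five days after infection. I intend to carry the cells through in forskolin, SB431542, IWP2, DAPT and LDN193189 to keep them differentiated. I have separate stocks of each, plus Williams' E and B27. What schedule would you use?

The main change I'd make is to drop the five-compound cocktail and use SB431542 by itself. When primary human hepatocytes wait about a week for infection, as yours will, the cocktail gives poor support to P. falciparum schizonts in both number and size. That happens even though SB431542, DAPT and IWP2 are each better than the base medium alone.

You may wonder why helpful compounds would make a poor mixture. The cocktail moves some hepatocyte gene expression away from that of fresh cells, which might explain it. The combination could instead inhibit the parasite directly or put a general stress on the host. The cause is unresolved, but your choice doesn't depend on it, since you are choosing by how the parasite fares.

Here is the schedule.

1. On the first Tuesday, plate the cells as usual and prepare serum-free Williams' E with B27.
2. On Wednesday, begin feeding that medium with 10 µM SB431542. It mainly raises schizont numbers and the maturation marker MSP1, so it suits a counting assay. You could use 5 µM DAPT in its place, which raises numbers and size. Save 0.5 µM IWP2 for assays of size and maturation, as it doesn't clearly improve counts.
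3. Replace the medium and additive every day while you wait.
4. On the second Tuesday, withdraw the additive and inoculate for three hours in medium containing 10% heat-inactivated human serum.
5. Straight afterward, go back to B27 medium with SB431542 and resume daily changes. Use this same background in the test-compound and vehicle wells.
6. On Sunday, five days after infection, fix, stain and count.

If another part of the project requires a mixture, run it next to SB431542 alone with the same donor, parasite batch and solvent. Day-five size and number per well will tell you whether it costs you anything. For the assay you have scheduled, thaw just the SB431542 and start it on Wednesday.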